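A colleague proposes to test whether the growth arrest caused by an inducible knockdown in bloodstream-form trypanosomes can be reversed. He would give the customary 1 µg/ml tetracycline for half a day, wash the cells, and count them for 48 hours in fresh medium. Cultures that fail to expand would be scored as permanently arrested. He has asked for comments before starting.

Counts after a wash reflect both when the knockdown ends and how many cells can still divide. A culture that stays flat may retain enough inducer to continue RNAi, or it may have been damaged by the knockdown itself.

The proposed dose deserves the most attention. One VSG RNAi line arrests maximally in 300 pg/ml doxycycline, or more erratically in about 2 ng/ml tetracycline. It regrows after a 12-hour pulse of that doxycycline dose, from a small fraction of cells and after about a day's lag. Minimal dosing is therefore a usable approach, without being a demonstrated improvement in recovery, and his line needs its own calibration.

He should compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with his customary induction, wash half of each culture after the pulse, and select the lowest dose that keeps the unwashed half fully arrested. Counts and target mRNA should be followed for at least three days. I recommend proceeding with these changes, and scoring permanent arrest only where induction has demonstrably stopped.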